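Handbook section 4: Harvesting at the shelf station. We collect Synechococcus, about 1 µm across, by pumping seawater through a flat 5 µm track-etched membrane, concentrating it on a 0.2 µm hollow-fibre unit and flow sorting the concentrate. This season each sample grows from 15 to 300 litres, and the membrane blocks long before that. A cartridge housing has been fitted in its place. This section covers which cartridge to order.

The usual choice is a rating of 5 to 20 µm, but a rating only describes which large particles are stopped. A track-etched membrane has discrete holes, whereas fibres trap small cells throughout their thickness. Even a pleated 20 µm cartridge can cost a third or more of the harvest.

1. Order a few 35 µm pleated polypropylene cartridges, because this grade can pass cells about as well as our membrane. The evidence covers few products, so delay bulk orders.
2. Pump culture diluted in seawater medium through the complete rig at working flow. Replicate both cartridge and membrane runs to reveal ordinary scatter.
3. Count cells by flow cytometry. Because the volume changes, calculate recovery as (recovered concentration × recovered volume) / (input concentration × input volume).
4. Divide cartridge recovery by membrane recovery to cancel concentrator losses. Accept a ratio near one, and go coarser if it falls clearly short.
5. Repeat with 300 litres of station water, since accumulated material may alter retention.
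6. Keep the sorting step, because more unwanted plankton will get through.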